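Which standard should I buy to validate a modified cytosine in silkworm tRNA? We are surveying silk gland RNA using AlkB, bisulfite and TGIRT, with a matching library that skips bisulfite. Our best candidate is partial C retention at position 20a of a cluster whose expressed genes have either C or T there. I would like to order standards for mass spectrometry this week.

Check which transcripts supply the C before ordering, because the modified base may be a uridine. Position 20a can carry acp3U, which AlkB leaves intact and TGIRT often miscopies so that reads show C. Your T genes could therefore create retention as well as dilute it. Identify their reads using other variable positions, and count C calls in the library without bisulfite. Multiply that rate by their transcript share. If this explains the retention, and independently assigned C-gene reads convert normally, drop "modified cytosine" and test for acp3U instead.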